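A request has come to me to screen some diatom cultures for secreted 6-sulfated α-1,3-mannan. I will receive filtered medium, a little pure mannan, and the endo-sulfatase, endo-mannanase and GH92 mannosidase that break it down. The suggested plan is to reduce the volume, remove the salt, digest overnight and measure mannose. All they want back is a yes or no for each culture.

I could not trust a "no" from that plan, because working enzymes can do nothing at all in desalted exudate concentrate. I will first bind the glycans to an anion exchanger, wash at 1.35 M NaCl, elute at 2.5 M and desalt, checking those cuts for each strain. Since digestion gives mainly mannose-6-sulfate, I also need an exo-acting sulfatase before measuring mannose. Evidence for the interference is slim, so I will compare mannan spikes in eluate and buffer. Any negative stays inconclusive until it is purified and recovers its spike.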